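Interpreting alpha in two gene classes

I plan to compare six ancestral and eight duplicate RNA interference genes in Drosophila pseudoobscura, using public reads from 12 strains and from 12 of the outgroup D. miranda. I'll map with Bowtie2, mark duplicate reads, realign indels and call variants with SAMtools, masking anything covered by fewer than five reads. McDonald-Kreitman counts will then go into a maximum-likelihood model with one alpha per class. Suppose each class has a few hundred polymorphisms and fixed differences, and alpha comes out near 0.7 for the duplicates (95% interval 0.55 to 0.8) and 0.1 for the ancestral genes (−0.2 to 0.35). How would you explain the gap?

Alpha is one minus the ratio of Pn/Ps to Dn/Ds, so these estimates imply ratios of about 0.3 for the duplicates and 0.9 for the ancestral genes. Any artefact must produce a threefold difference between classes. Relaxed constraint alone would not, because it raises amino acid polymorphism and divergence together.

Twelve strains capture only part of the variation, and another sample would give different counts. However, both classes come from the same strains, and with hundreds of polymorphisms the counting noise is already reflected in the well-separated intervals. What might not cancel is the contribution of mildly deleterious variants, which inflate Pn and could depress alpha more in one class. To close the gap, they would have to make up about two thirds of ancestral amino acid polymorphisms while barely affecting the duplicates. Some underestimation is likely, but so lopsided an effect is not, particularly as a small sample misses many rare variants.

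Mapping also differs between classes, since duplicates can attract reads from their paralogs. Such reads mostly turn differences between copies into false polymorphisms, making polymorphism resemble divergence and pulling alpha towards zero. Losing divergent D. miranda reads would likewise tend to remove the fastest-evolving sites. Neither error cancels, but both would more likely narrow this gap than create it.

The best explanation is therefore that positive selection has driven a much larger share of protein change in the duplicates: roughly 70% of their amino acid substitutions, against a fraction in the ancestral genes that is indistinguishable from zero, though possibly as high as a third. This fits duplicates adapting to specialised roles while ancestral copies keep conserved ones. Conflict with transposons, viruses or meiotic drivers is a plausible cause, but these class-wide estimates identify neither the selective agent nor which individual genes respond.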